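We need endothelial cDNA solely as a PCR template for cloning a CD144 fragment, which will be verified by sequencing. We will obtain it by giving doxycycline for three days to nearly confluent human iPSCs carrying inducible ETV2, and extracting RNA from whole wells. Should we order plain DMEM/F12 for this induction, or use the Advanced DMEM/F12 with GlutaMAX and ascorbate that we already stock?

An enriched medium borrowed from other work can leave a conversion incomplete, which matters whenever the result depends on the population's composition. With ETV2 alone, your stock gives about 30% CD31+CD144+ cells, whereas dense cultures in plain, insulin-free DMEM/F12 exceed 95%. Insulin is probably part of the reason.

That shortfall may well occur here, but you only need the transcript to be present. A third of the culture provides ample template, and the other cells cannot change its sequence. Use the Advanced medium on your shelf, give 1 µg/mL doxycycline daily, and extract RNA at 72 hours as planned.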